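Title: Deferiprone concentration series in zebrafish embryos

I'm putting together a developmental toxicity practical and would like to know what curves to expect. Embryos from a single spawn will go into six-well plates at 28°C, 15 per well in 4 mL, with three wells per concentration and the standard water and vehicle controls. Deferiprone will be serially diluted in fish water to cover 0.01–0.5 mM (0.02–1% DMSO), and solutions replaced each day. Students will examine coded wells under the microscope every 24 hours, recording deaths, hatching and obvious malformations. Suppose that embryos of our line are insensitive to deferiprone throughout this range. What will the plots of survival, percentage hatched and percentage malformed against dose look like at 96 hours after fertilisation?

Your students will be scoring heartbeat, emergence from the chorion and body shape, which respond to anything harmful in the well. With deferiprone inactive, a slope would need something else that changes with dose. DMSO does, rising from 0.02% to 1%. However, zebrafish embryos generally tolerate 1% for these gross endpoints, with clear defects usually emerging at roughly 2% or above. Subtler behavioural or molecular effects would not enter your scores, and a vehicle control at 1% checks the worst case.

Fouling or low oxygen could also delay hatching or kill embryos, but 15 embryos in a shallow 4 mL, renewed daily with dead ones removed, is a comfortable loading and is the same at every dose.

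You should therefore expect three essentially flat lines at the level of the water and vehicle controls. For a healthy spawn, survival should be roughly 90–100%, hatching roughly 90–100% of survivors, and malformations roughly 0–10%. Hatching mostly occurs between 48 and 72 hours at 28°C, so it should be nearly complete by 96 hours. One embryo shifts a well by about seven percentage points, so small bumps will appear, but there will be no sigmoid and no LC50 or EC50 to fit.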